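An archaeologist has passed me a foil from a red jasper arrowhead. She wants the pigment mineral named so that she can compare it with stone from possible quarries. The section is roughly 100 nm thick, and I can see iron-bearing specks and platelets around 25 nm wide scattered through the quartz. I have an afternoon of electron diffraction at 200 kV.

About three quarters of the path through each speck is quartz. A gentle exposure would mostly show me the host, along with double-diffraction spots that no list of quartz spacings would remove.

In chert, quartz turns amorphous under the beam before enclosed greenalite or siderite does, taking both sets of unwanted spots with it. My pigment may well be hematite, so I must check that advantage on a speck I can afford to lose.

I will calibrate, photograph the textures and take a reference pattern. Next I will bathe the entire selected area at imaging intensity, brightening gradually until the quartz spots dissolve into a halo around 4 Å. If the speck's reflections stay sharp and stationary, with no newcomers, I can record patterns for indexing, repeat on several grains and check composition by X-ray spectroscopy. Any platelet with 7.2 Å layers also needs the roughly 23 Å superlattice before I label it greenalite.

Should the pigment fade as fast as its host, I will find grains spanning the foil and use low-dose nanobeam diffraction.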